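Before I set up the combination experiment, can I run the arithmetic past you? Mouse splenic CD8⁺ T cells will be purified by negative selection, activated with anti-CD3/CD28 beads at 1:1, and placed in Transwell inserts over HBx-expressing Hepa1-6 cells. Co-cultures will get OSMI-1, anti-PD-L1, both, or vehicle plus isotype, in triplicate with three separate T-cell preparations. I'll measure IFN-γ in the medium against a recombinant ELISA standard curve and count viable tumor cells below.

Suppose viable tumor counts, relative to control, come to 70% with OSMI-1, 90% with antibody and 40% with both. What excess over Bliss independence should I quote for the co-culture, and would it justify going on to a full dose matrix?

Under Bliss independence the surviving fractions multiply, so you'd expect 0.70 × 0.90 = 0.63 of control, or 37% inhibition. You observe 0.40, or 60% inhibition.

OSMI-1 will cross the insert, and activated T cells use O-GlcNAc transferase too, so could a direct effect on them distort that comparison? They see the same concentration for the same time in the OSMI-1-only wells, so whatever the drug does alone to either cell type is already in the 70%. If it killed T cells or dampened their secretion, the antibody would have less activity to release, which would tend to shrink the excess. And if it changed them so that they responded better to the antibody, that would be a real interaction within the co-culture. Which cell the drug acts on matters for a claim about tumor-specific mechanism, but your number describes the whole system and doesn't depend on that.

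I'd calculate the excess separately for each T-cell preparation against its own control, averaging the triplicates first, and give the mean and spread with n = 3. The IFN-γ values can sit alongside as a readout of T-cell activity.

Quote an excess over Bliss of 23 percentage points at this dose pair, with 40% viable against 63% expected. An excess of that size, seen across your three preparations, justifies the full dose matrix.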